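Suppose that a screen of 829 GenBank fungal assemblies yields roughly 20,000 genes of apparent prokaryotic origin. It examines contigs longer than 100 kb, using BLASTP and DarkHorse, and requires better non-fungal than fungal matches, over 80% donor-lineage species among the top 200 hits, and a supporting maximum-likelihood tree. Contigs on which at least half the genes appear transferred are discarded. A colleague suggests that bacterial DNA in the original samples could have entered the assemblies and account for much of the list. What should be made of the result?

Bacterial DNA can certainly enter fungal sequencing projects, and a contaminant gene would pass the similarity and tree tests because it really is bacterial. The protection therefore has to come from its genomic surroundings.

Trace DNA from extraction kits, water and culture ingredients usually gives sparse coverage and short contigs, which the 100 kb cutoff removes. An abundant co-cultured bacterium or endosymbiont can give long contigs, but at roughly one gene per kilobase these would carry about a hundred or more genes, nearly all bacterial. Most should be flagged, causing the contig to be discarded. Escape would require more than half to go unrecognized, which is conceivable for a poorly represented lineage but unlikely for ordinary contaminants. The surviving candidates should thus lie mainly on long contigs dominated by fungal genes.

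The remaining route is a false join, created during library ligation, amplification or assembly, that attaches bacterial sequence to fungal sequence. Such chimeras occur, but individual chimeric molecules are normally outvoted by correct reads, and unrelated genomes offer little shared sequence to mislead an assembler. The list averages about 24 genes per assembly. Explaining half of it would require 10,000 misplaced genes, meaning thousands of small false insertions or hundreds of large blocks. A few poor assemblies could contribute some, but errors on that scale are unlikely, and large blocks would be conspicuous as runs of adjacent candidates.

The result is best read as a credible set of prokaryote-derived genes residing in fungal genomes, with contamination probably a minor residue. The colleague's mechanism is largely covered by the contig filters. Individual genes of interest still merit checks for junction-spanning reads, coverage matching their neighbors and conserved placement in relatives. The total counts genes rather than independent transfers, since inheritance and duplication can multiply one acquisition.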